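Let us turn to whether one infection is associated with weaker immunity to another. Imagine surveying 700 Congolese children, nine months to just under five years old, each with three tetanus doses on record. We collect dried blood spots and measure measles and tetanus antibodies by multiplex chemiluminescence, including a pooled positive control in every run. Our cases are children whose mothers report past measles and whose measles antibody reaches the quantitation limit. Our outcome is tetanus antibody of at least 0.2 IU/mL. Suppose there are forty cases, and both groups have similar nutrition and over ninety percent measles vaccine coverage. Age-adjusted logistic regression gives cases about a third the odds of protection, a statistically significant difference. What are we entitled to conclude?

Let's follow the tetanus antibody. Three doses, normally given in early infancy, establish plasma cells, whose output wanes with time. Measles usually comes later and can deplete existing immune memory, so we have a plausible route to lower antibody. Age adjustment roughly handles ordinary waning, and the groups have similar nutrition.

Next the antibody goes into a blood drop, dries on paper, is eluted and binds its antigen to generate light. Some degrades or stays in the paper, and our pooled control tracks run drift without necessarily tracking those losses. Could poor recovery create the association? It would have to be worse in cases, yet both groups get the same processing. Cases must also have quantifiable measles antibody from the same eluate, so badly degraded spots would tend to land in the comparison group, working against our finding.

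Now we follow the case label. Vaccination also produces measles antibody, so with coverage above ninety percent, serology does little to confirm a mother's report. Some of our forty may well have had another rash. But those children should have tetanus levels like the comparison group, pulling the odds ratio towards one. To manufacture a threefold difference, mistaken reports would have to pick out children with markedly poor tetanus immunity despite the same recorded doses and similar nutrition and measles vaccination. Nothing here suggests that, so dilution of the association is likelier.

We can conclude that, among these thrice-vaccinated children, a reported measles history is associated with about a third the age-adjusted odds of having tetanus antibody of at least 0.2 IU/mL. That is a ratio of odds rather than probabilities, and forty cases leave its size imprecise. It is consistent with measles eroding earlier immunity, although a single survey cannot show that antibody fell after infection or that measles caused the difference.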